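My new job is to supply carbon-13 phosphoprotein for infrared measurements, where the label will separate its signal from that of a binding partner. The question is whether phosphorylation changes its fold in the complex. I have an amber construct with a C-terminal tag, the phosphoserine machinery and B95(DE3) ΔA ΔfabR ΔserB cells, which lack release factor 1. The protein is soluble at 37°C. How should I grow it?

My instinct is to pick whatever gives the most protein, but that scores an endpoint without asking how it was reached. If a side route leads there too, the main one can fail unnoticed. Plant biologists meet this when leaves bleach despite poor cell-to-cell movement of a silencing RNA, probably because it also travels in the sap.

My side route is near-cognate tRNAs, which put ordinary amino acids at the amber codon when no release factor ends the chain. Their product would purify through my tag. I might then find no change in fold simply because both samples were largely unphosphorylated.

Which conditions favour this is a matter of experience. The usual dense transfer into minimal medium, with cool expression, can leave up to 90% without phosphate despite a good yield. So I'll dilute my starter 1:100 straight into complete labelled medium, induce at OD600 0.6–0.8 with 1 mM IPTG and stay at 37°C. I can hope for 80–90% phosphorylation, although sites may differ. I'll run an unlabelled pilot on a Phos-tag gel beside unphosphorylated protein, then check the labelled batch by gel and mass.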